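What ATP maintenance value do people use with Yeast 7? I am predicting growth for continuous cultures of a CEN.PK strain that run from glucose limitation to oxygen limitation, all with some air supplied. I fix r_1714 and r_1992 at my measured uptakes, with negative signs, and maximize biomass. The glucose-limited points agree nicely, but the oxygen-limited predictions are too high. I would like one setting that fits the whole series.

Leave maintenance alone for now, because raising it would also pull down the points that already agree. An excess confined to high glucose-to-oxygen ratios suggests an internal loop, and Yeast 7 has a known one. It passes through r_1117, an unsupported mitochondrial aspartate transport reaction, and probably lets the model obtain energy without respiring.

Keep your two constraints and add `model.reactions.get_by_id("r_1117").bounds = (0, 0)` for the entire series. The documented aspartate-glutamate exchanger should stay active. Then overlay the old and new residuals as a function of the uptake ratio. Your oxygen-limited points should drop, with little change elsewhere.

One block may not be enough. In that case, lock growth at its optimum in the worst culture and minimize the sum of absolute fluxes. Inspect unusually large exchanges and cycles carrying far more flux than the glucose coming in. Verify each member against its protein's known function, and shut unsupported ones in turn, solving the full series each time. After that you can tune maintenance, watching slope and residuals as well as correlation.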